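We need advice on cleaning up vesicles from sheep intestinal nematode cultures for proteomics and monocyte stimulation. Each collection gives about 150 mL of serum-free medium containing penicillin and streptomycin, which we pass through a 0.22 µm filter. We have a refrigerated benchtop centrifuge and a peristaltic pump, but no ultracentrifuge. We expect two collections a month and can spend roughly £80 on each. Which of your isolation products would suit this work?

I don't sell products, but I'd recommend centrifugal ultrafiltration followed by size exclusion chromatography. It needs no ultracentrifuge and removes most free protein and antibiotics.

1. Clear the medium at 500 × g for 10 minutes and 2,000 × g for 20 minutes at 4 °C, then use your 0.22 µm filter, ideally PES.
2. Concentrate to 0.5 mL with 100 kDa filters, such as two Amicon Ultra-15 units, refilling and spinning at 3,000 to 4,000 × g. Rinse the membranes gently to recover adherent vesicles.
3. Load onto an Izon qEVoriginal 35 nm column and elute with sterile, endotoxin-free PBS. The 70 nm version gives higher purity but loses more small vesicles.
4. On the first run, collect 0.4 to 0.5 mL fractions and measure protein and, if possible, particles. Pool the early vesicle peak ahead of the bulk protein, and confirm it by electron microscopy.
5. Reconcentrate if needed and freeze single-use aliquots in low-binding tubes at −80 °C.

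Allow roughly £50 to £80 per collection, assuming about five runs per column, but get current quotes because pack sizes raise the initial outlay. A self-packed 10 mL Sepharose CL-2B column is cheaper over time, though harder to keep endotoxin-free.

If volumes grow beyond about 500 mL, a 100 kDa tangential flow cassette would save time, provided your pump meets its flow requirement. Avoid precipitation kits, since the polymer and co-precipitated proteins compromise both applications.

For the monocytes, the main trap is endotoxin from gut bacteria, which neither antibiotics nor filtration removes. Bacterial vesicles also co-purify. Wash the worms thoroughly, assay each batch for endotoxin, and include worm-free medium processed identically as a control. For proteomics, search sheep and bacterial sequences alongside the worm database.

Mycoplasma can also survive penicillin and streptomycin, pass your filter, elute with vesicles and stimulate monocytes. Routine plating and endotoxin assays miss it, so test each day's harvest by PCR or a luminescence kit and pool only negatives. To control it, add ciprofloxacin at 10 µg/mL in washes and 5 µg/mL throughout culture. These Ascaris doses may not suit your species, so first compare mycoplasma, motility and vesicle activity with and without the drug.

Try one collection before buying in bulk, as you may need to pool several to supply both experiments.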